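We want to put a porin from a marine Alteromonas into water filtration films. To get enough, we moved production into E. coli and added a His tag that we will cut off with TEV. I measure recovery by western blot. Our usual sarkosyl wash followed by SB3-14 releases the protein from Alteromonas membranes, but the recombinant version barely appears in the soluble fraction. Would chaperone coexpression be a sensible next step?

Hold off on chaperones, because the protein may already be folded. A sarkosyl wash that is harmless in the source organism can strand a porin in E. coli membrane pellets. This is thinly documented, so check it on yours.

Add 1% SB3-14 or 5% Elugent straight to total membranes, alongside sarkosyl-washed controls. After a night at 4 °C, ultracentrifuge and blot matched shares of washes, extracts and pellets. If unwashed membranes yield more, drop the wash and rely on chromatography for purity. Run a trial digest too, as SB3-14 may extract well yet disable TEV.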